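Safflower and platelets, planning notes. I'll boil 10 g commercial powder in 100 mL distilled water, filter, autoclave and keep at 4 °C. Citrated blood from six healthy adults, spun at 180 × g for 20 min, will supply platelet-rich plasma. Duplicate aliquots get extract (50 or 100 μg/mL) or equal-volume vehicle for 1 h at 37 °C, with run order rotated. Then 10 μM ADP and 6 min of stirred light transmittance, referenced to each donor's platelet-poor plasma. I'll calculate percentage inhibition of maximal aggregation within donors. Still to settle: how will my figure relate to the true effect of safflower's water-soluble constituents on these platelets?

I first wonder what else arrives with the safflower. Plant powder can carry bacterial endotoxin, which survives ordinary filtration and autoclaving and would be absent from the vehicle. Platelets do carry TLR4, but direct effects on aggregation are weak and inconsistent, and generally need around micrograms per millilitre. To supply even 1 μg/mL at my top dose, the extract would have to be 1% endotoxin by mass. I would roughly expect nanograms per millilitre or less, in plasma that binds it, so it is unlikely to shift the response to a strong stimulus like 10 μM ADP.

Next I consider the hour at 37 °C. Platelet-rich plasma loses some ADP responsiveness as it stands, and its pH rises as carbon dioxide escapes. However, the vehicle aliquots age equally, and rotating the order keeps that drift from masquerading as inhibition. It would matter if the controls barely aggregated, which is unlikely with fresh plasma in capped tubes and would be obvious in the traces.

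Then there is the heating. Boiling and autoclaving can degrade some hydroxysafflor yellow A and related pigments, so an unheated extract might differ in potency. Erasing an effect would require losing most of the active material, and I would expect only partial loss from a brief boil and one ordinary cycle. Boiling is also how a safflower decoction is normally made, so this mainly defines which preparation my number describes.

I therefore expect my figure to be a fair estimate of how these hot-water-extracted constituents affect ADP-induced aggregation at 50 and 100 μg/mL. I'll calculate it within each donor as 100 × (1 − extract maximum/vehicle maximum), express the doses as dried extract solids, and report it as the in vitro effect of the boiled, autoclaved extract.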